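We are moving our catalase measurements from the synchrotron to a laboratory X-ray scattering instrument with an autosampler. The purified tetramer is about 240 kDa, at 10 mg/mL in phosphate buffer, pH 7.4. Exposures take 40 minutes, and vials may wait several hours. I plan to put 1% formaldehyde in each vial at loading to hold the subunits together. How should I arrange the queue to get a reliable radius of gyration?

Low-angle scattering weights large particles heavily on any instrument, so a little aggregate inflates the apparent radius. In purified protein, 1% formaldehyde can create aggregates within 10 minutes, well before your first exposure ends. No queue order will fix that.

Switch to BS³ and finish the reaction before loading. It usually preserves the curve at 1-10 mM for as long as an hour. Make it fresh in your phosphate buffer, try 1 mM for 30 minutes alongside shorter and longer times, and quench with 20-50 mM Tris, pH 8. Keep the gentlest treatment that links the subunits adequately on a denaturing gel.

If you must use formaldehyde, allow 0.1% for just 10-20 minutes, then quench with 500 mM Tris, pH 8. Even this dose alters samples left reacting in a queue.

Place untreated catalase and matched blanks next to the treated vials. Subtract the blanks and discard conditions that add intensity below q ≈ 0.5 nm⁻¹. Few proteins underpin these doses, so let that overlay decide before you fit a radius.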